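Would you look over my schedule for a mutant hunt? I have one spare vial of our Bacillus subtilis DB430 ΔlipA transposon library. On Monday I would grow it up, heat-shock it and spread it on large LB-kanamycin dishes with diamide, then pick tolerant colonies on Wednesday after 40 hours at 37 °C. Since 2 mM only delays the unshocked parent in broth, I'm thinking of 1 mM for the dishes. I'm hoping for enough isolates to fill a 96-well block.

This library, once heat-shocked, is stopped on LB-kanamycin agar by far less diamide than its unshocked parent can outgrow in broth. Even 400 µM leaves plates bare at 40 hours, so with 1 mM you would have nothing to pick on Wednesday. One possible reason is that a liquid culture consumes the diamide while agar keeps resupplying it to isolated cells.

Spend Monday finding the dose. Freeze most of the grown library in aliquots, and prepare one just as you will for the screen, including the heat shock. Spread it at your intended density on fresh dishes of the same agar with 0, 100, 200 and 400 µM diamide. Score them at 16, 24 and 40 hours.

You should see single colonies near 200 µM, while at 100 µM poorly tolerant satellites emerge after about 16 hours. If one dish is overgrown and the next is bare, try a dose between them. If the diamide-free dish is bare too, sort out viability before continuing. Once a dose gives sparse, discrete colonies, pour the full set at that concentration and fill your block from those dishes for retesting in broth.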